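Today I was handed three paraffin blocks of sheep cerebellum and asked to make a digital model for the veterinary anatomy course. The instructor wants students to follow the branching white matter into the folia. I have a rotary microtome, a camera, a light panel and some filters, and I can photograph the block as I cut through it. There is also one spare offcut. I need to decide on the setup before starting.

Paraffin lets light in and back out, so a frontal picture would mix exposed folia with ones I have not reached. I can select the surface by setting panel and camera on opposite sides at Brewster's angle, around 57° from normal, and passing s-polarized light. If I stop there, though, I will mostly record what the knife did to the wax, probably because the glare overwhelms the tissue signal.

So my real job is finding a small misalignment. On the offcut, I will nudge the panel up a few degrees and angle it down, with the camera and polarizer staying put. I will photograph the same face at several settings. If the branches are faint behind stripes, I need to go further. If hidden folia loom up, I have overshot. I want the strongest branches short of that point, and can filter the remaining stripes later.

I must not assume white matter stays brighter or darker between settings. Its branching shape will identify it once the panel is secured.

This approach has little validation, and sheep tissue may behave differently, so I will check against a stained section before committing the blocks.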